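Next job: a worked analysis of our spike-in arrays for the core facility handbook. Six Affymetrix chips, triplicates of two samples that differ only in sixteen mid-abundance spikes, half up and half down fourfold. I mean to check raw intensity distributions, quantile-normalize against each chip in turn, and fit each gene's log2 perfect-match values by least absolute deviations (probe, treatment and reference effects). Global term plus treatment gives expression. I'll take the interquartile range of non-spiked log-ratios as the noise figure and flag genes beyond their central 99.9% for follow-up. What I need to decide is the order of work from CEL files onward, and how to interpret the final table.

Could this processing flatten real changes along with the noise? Quantile normalization does so when samples truly differ in their overall intensity distributions. Here only sixteen genes among thousands change, in balanced directions and at mid-abundance, where ranks are densely populated. The distributions are practically identical, so the spikes will move in rank and keep their differences. The robust fit discounts stray probes, while a shift shared across a probe set and its replicates goes into the treatment term. Neither step should hide a fourfold change.

The order of work is to read the CEL files, inspect raw distributions, normalize against each of the six references, take log2 perfect-match values and fit each gene. Then calculate global term plus treatment for each sample, subtract to obtain log-ratios, and take the interquartile range and the 0.05th and 99.95th percentiles from non-spiked genes. The table should list both expression values, log-ratio, flag and spike status.

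Spikes have nominal log-ratios of +2 or −2, and will probably read somewhat smaller because perfect-match intensities include background. Non-spiked genes should cluster tightly around zero, with their interquartile range measuring technical noise. By construction, about one per thousand will be flagged, or ten per 10,000 genes.

The analysis can go ahead as planned. Expect all or nearly all sixteen spikes beyond the limits, eight in each direction, and read the few other flagged genes as the expected false positives.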